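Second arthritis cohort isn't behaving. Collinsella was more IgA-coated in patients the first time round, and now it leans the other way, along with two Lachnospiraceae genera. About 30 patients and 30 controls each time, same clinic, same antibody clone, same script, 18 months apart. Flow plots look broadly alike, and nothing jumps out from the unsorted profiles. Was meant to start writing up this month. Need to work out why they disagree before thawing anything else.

My best bet is that the first result was partly noise. With 30 per group, noisy ratios and many genera tested, top hits are usually overestimated and can change sign. You can check this without thawing anything.

Plot each cohort's patient-minus-control effect with 95% confidence intervals for the three genera. Then reprocess both together and fit coating score against disease, cohort and their interaction. Wide, overlapping intervals and little evidence of interaction mean the cohorts may not really disagree. Check raw counts too, and rerun with a minimum count filter and different pseudocounts, since a few near-zero samples can flip a ratio.

While you have the raw counts, plot each sample's log2(IgA+ total reads/IgA− total reads) by group and cohort. Unequal depth may shift scores even after rarefying, possibly because the shallower fraction loses rare variants during denoising. Refit with it as a covariate and report both versions, since real coating differences could also affect depth. If the groups barely overlap on it, adjustment can't separate depth from disease.

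If the reversal holds, compare the patients next. Methotrexate, biologics, steroids, disease duration and activity can all shift within one clinic over 18 months. Adjust for those that differ, and see whether it was actually the controls who moved.

Then check whether patients and controls were balanced across sort days, reagent lots and sequencing runs. Compare post-sort purity, yields and blanks, because similar flow plots and unsorted profiles won't reveal a contaminated positive fraction.

Only thaw if that points to a batch problem, and then run about four patients and four controls per cohort side by side. Otherwise, start writing, with both cohorts and the pooled estimate shown, and report that the Collinsella association didn't replicate.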